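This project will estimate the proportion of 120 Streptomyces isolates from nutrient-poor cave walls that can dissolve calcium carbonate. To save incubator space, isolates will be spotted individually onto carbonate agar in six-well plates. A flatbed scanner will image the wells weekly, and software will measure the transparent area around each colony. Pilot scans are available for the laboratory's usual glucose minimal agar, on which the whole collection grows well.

The primary outcome will be clearing on minimal agar containing 2 g/l CaCO₃ and no added sugar. Each isolate will also occupy a matched well containing 5 g/l glucose, to catch strains that need it. Both media will use asparagine as the nitrogen source.

The pilot medium alone could miss most dissolvers. Although glucose promotes clearing on dilute nutrient agar, it can suppress clearing on minimal agar, and no image threshold can recover a halo that never formed.

Final scores will be taken after four weeks at 28°C against uninoculated wells of the same medium. Growth will be recorded as a separate variable. We will report the proportion positive on each medium and, as a lower bound, the proportion positive on either.

Because evidence for suppression is limited, we will compare the number positive only without glucose with the number positive only with it, and apply no external correction factor. An isolate with no halo and no usable sugar-free well will be retested before classification. Conclusions will be restricted to laboratory capacity.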